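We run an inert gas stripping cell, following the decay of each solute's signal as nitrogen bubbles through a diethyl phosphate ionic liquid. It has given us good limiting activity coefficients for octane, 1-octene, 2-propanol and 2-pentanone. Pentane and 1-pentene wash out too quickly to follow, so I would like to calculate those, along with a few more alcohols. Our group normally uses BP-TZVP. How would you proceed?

Expect BP-TZVP to put your hydrocarbons too low and your alcohols around threefold too high. Upgrading everything to BP-TZVPD-FINE would inflate alkanes by roughly an order of magnitude. Split the job instead. Use FINE for alcohols, ketones and ethers, and drop to BP-SVP-AM1 for pentane and pentene. Although cheapest, it normally comes closest, still erring low.

Reports elsewhere are inconsistent, so first predict your stripping results with all three, counting each ion pair as one solvent molecule. Adopt the level with the lowest root mean square of ln(predicted/measured) within each family.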